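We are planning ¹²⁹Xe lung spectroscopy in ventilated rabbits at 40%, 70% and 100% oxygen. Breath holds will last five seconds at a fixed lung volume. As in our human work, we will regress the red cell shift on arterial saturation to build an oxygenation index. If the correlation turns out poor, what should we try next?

Variable inflation would ordinarily be the first suspect, but you are fixing lung volume.

Look instead at the model, which was chosen for different subjects and presumes that yours respond alike. Immunologists risk this when they expect macaques to reject any vector-delivered antibody as readily as HIV antibodies, which may be unrepresentative because they are so heavily mutated.

Your model presumes that nothing changes once hemoglobin is full. Saturation will be near 100% throughout, so any real response would look like scatter. In pigs the shift moves downward with oxygenation, the reverse of humans, and seems to fall about 2 ppm over your range while the membrane peak stays put. Whether rabbits do so needs testing.

Draw arterial blood just before each scan, after about 20 minutes at each randomly ordered level, and regress on oxygen pressure, leaving the slope's sign free. A real response should also change the separation between the red cell and membrane peaks.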